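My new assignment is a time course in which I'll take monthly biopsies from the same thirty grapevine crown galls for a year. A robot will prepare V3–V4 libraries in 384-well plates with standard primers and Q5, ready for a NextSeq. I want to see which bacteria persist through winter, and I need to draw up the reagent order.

Standard primers would spend almost everything on vine DNA. I need a reverse primer mismatching chloroplast at its 3′ tip, which nearly clears chloroplast from gall libraries but spares mitochondria. Q5 can trim that tip, so I'll link the last two bases with one phosphorothioate bond, as works on other templates. The apparently unprotected grapevine success under proofreading is unexplained, and experience differs across labs. I'll check coverage and have the robot prepare three extracts and a blank both ways. If sequencing confirms suppression, I'll place the bulk order.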